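A thawed virophage stock that infects nothing is easily dismissed as a bad preparation. Yet mavirus-like virophages, small viruses that depend on a giant virus of marine protists, reportedly lose infectivity when frozen as free particles. The mechanism is unknown, but the stock may have been sound until it was stored.

Likewise, a gene for the enzyme catechol 1,2-dioxygenase can seem wrongly annotated because freezing, or refrigerating the crude extract, has cost the enzyme its activity. This loss is also unexplained, and a fair test requires fresh extract.

In both, a temperature chosen to protect the sample removes the property being tested.

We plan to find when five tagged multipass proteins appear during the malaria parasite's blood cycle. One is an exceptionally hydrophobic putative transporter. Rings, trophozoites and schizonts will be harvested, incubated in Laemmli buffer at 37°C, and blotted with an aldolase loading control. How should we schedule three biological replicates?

All three would share one supposedly protective temperature, and so repeat any loss it causes. Here the risk comes from warmth rather than cold, so freshness alone is no protection. Even 37°C can leave a very hydrophobic protein undetectable, probably by aggregation, while other multipass proteins blot well. Stages that make the transporter could be scored negative three times over. The evidence is narrow, but it justifies scheduling a temperature test first.

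1. Digest washed pellets from the first harvests with DNase I.
2. Add an equal volume of room-temperature 2× Laemmli buffer.
3. Hold half at room temperature and half at 37°C for about 45 minutes.
4. Blot beside matching untagged controls, including a long exposure.
5. Run the replicates at whichever temperature gives each protein its clearest specific band.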